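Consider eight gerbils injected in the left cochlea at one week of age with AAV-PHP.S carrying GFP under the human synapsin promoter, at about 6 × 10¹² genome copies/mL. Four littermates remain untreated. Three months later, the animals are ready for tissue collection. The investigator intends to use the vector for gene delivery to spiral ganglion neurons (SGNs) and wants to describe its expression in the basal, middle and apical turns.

The analysis must include inner hair cells (IHCs). Although they lack synapsin, expect most to be labelled under these conditions, possibly because the local dose is high.

The decisive choice is the cutting plane. A conventional thin mid-modiolar section intersects only a few IHCs per turn, so a negative finding means little. A thick section perpendicular to the modiolus contains a long stretch of the row and the SGNs innervating it.

1. Immerse both cochleae in 3.7% formaldehyde for one hour, followed by 0.12 M EDTA for seven days.
2. Section perpendicular to the modiolus at 220 µm, setting the vibratome to 0.02 mm/s and 0.6 mm amplitude. Retain one section per turn showing both populations.
3. Block in 16% goat serum with 0.6% Triton for two hours.
4. Add chicken anti-GFP (1:500), guinea pig anti-parvalbumin (1:200, for SGNs) and rabbit anti-calretinin (1:500, for IHCs) for 72 hours at 4°C. Some SGNs also stain for calretinin.
5. Incubate with secondaries for 48 hours, then clear and mount, for example in FOCM.
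6. Record 30 µm confocal stacks at 40×, stepping 1 µm for SGNs and 3 µm for IHCs.
7. Determine total and GFP-positive SGNs per ganglion volume and IHCs per 100 µm of row. The IHC threshold is the mean of non-neural background plus two standard deviations.

For each population, calculate survival (total/control density), transduction among survivors (positive/total density) and yield (positive/control density). Injected ears may lose over half their SGNs, which a high labelling percentage conceals. The untreated littermates supply the control densities, since vector can reach the opposite ear.

If an opsin later replaces GFP, assess the IHC contribution by comparing optical responses with those of kanamycin-ablated ears. These expectations rest on few gerbils at a single titre, and other vectors may differ. Outer hair cells and glia require further markers.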